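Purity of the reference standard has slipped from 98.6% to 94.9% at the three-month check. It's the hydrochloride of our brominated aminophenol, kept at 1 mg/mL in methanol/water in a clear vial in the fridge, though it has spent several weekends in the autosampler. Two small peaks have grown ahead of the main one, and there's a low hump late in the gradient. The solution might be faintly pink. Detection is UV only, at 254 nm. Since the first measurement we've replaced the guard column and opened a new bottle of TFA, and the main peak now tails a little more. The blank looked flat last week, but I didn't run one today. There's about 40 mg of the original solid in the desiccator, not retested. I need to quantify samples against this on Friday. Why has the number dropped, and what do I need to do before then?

Most likely the standard has oxidised in solution. Aminophenols do this with air, light and warmth, and a pink tint and late hump fit coloured oxidation products and oligomers. The solid is probably fine, but don't quantify against the old solution or correct it to 94.9%, because the impurities absorb differently at 254 nm.

Today, make up fresh mobile phase and run a diluent blank, a fresh solution from about 2 mg of solid, and the old solution at the same concentration.

- If the fresh solution is near 98.6% and the old one is low, the solution degraded and you only need to replace it.
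- If the extra peaks or hump appear in the blank, suspect the new TFA or carryover. Flush the column and try another bottle.
- If both solutions show them but the blank is clean, repeat without the guard. If they persist, the solid has probably degraded too.

The tailing may be a separate problem, most likely a poorly seated guard, so remake that connection and check the TFA concentration. Use the original integration settings when comparing purities.

On Friday, make two independent stocks of about 10 mg in 10 mL, using a five-place balance and degassed diluent containing 0.1% TFA, since acid slows the oxidation. Let the solid reach room temperature before opening it, use amber vials, and set the autosampler to about 5 °C if you can. Protect your samples the same way. Look for agreement between stocks within 2% and an RSD of 2% or less over five injections, then reinject the standard every ten samples to catch drift. Apply the salt correction if you report as free base.

If the solid has also slipped, assign its content by quantitative NMR on 5 to 10 mg against a certified internal standard and use that value. This is worth doing anyway if your only purity figure is HPLC area percent, which misses water and inorganic salts.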